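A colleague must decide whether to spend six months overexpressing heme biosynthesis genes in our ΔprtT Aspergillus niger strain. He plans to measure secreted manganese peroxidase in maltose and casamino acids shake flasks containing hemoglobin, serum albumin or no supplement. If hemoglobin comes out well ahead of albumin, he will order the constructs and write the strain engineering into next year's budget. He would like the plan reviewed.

The proposed rule could commit six months to a shortage that is not there. In a ΔprtT strain under these conditions, albumin yields about half the activity that hemoglobin does, and extra albumin does not close the distance. Soy protein at 5 g/L or skim milk at 7.5 g/L does close it, with no heme. Hemoglobin can therefore beat albumin without heme being limiting.

Other laboratories' results are mixed, so he should check our strain first. He needs triplicates of unsupplemented medium, 2.5 g/L filter-sterilized hemoglobin, 5 g/L autoclaved soy, 500 mg/L fresh unautoclaved hemin, and soy with hemin. He should sample on days two and four and subtract untransformed-host readings for every medium, since both heme sources can register as peroxidase.

This identifies a useful supplement and leaves the mechanism open. In particular, ineffective hemin would not prove that heme is plentiful, as uptake could be poor.

I recommend holding the construct order. If soy reaches hemoglobin's level, produce with soy, plus hemin if it improves on that. If not, produce with the best supplement, and if none helps, investigate expression and secretion.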